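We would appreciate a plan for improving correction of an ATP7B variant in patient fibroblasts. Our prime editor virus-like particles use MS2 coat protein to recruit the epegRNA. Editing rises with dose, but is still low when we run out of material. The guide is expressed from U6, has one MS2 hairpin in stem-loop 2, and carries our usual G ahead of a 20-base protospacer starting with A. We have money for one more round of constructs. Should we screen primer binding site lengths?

Spend this round on the 5′ end of the spacer. With a transient ribonucleoprotein dose, the added G can lower editing around three- to fivefold, probably in part by impairing guide loading. Every member of a primer binding site screen would inherit that overhang.

1. Build two 20-nucleotide spacers, one with the native A and one with G in its place. Verify that neither gains a base during cloning. Keep your single MS2 hairpin.
2. Prepare both in parallel with the existing guide. The benefit is known from only a few sites in cultured cells, so you need this reference.
3. Dose replicate fibroblast wells across a range of matched particle numbers.
4. After about three days, divide indel-free corrected reads by total aligned reads, and pick the best guide from the rising part of the curves.

If correction stays low, transfect either guide plasmid or editor plasmid one day before the particles. Improvement with guide alone points to guide supply as the remaining bottleneck.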